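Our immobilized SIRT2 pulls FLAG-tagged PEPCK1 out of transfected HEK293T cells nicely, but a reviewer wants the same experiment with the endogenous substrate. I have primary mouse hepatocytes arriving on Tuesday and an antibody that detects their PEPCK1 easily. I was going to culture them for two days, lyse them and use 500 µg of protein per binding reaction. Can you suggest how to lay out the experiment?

Copying the transfection protocol is the natural choice, but overexpression may have outrun deacetylation. Native PEPCK1 could be abundant yet already deacetylated, and so bind weakly.

Block its deacetylation while the hepatocytes are alive, because lysis is too late to recover lost marks. Put half the plates in 10 mM nicotinamide 24 hours before harvest and give the rest vehicle, adjusting exposure if survival suffers. Test each extract against SIRT2 and tag-only beads, leaving out NAD⁺. Treatment could alter PEPCK1 levels, so judge capture as bound signal divided by the matching input.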